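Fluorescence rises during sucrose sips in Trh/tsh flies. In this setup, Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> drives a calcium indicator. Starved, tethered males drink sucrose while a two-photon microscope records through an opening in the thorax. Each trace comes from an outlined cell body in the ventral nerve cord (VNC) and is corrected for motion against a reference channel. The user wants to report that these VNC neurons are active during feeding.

Report the activity as planned. This genotype causes trouble when the whole labeled population is manipulated, because it can include a few lateral subesophageal neurons, possibly sugar-responsive, and posterior lateral protocerebral neurons. Longer sips under whole-fly activation would have to be credited to those brain cells and the VNC jointly. Here, each signal comes from a cell body seen in the VNC, so labeling elsewhere cannot confuse its location. Calculate ΔF/F as fluorescence minus baseline, divided by baseline, align it to sip onset, and describe it as VNC activity.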